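An enzymologist expects one nicotinamide to be released for each peptide that the enzyme Sirt4 converts. However, one kind of peptide also sets off release while staying unchanged, so even highly repeatable readings overstate how much product forms.

A coral biologist may likewise expect eggs fertilised in sperm-permeable field containers to have outside fathers. At low fertilisation rates they can all be self-fertilised, however many containers are counted. In both cases, replication leaves an unwanted contribution inside the total.

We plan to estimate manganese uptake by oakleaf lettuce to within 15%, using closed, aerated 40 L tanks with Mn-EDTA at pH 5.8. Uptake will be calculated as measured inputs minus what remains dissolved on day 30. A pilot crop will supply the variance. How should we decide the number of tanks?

That calculation pools all losses under one name, and averaging cannot separate them. Depletion matches the nicotinamide or the fertilised eggs, while uptake is only the productive share. Extra tanks could narrow the interval around double the true value.

From none to over half of depleted manganese goes unfound in plants, for reasons not established. Large gaps occur even when it is chelated at pH 5.8 and other nutrients balance. Size the experiment as follows.

1. Dry, weigh and analyse the pilot's young leaves, mature leaves and roots separately.
2. Sum dry mass times concentration to get each tank's uptake.
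3. Choose the number of tanks from the variance of those values.
4. Record any excess depletion as unaccounted for, without assigning it to roots.
5. Where tissue data are lacking, give depletion as an upper bound, with no fixed discount.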